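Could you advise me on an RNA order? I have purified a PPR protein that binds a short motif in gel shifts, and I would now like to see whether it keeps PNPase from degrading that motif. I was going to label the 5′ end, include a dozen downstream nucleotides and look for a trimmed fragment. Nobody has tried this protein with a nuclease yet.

Order the motif with at most one nucleotide after it and a free 3′ hydroxyl. Your dozen extra bases could let PNPase engage and run through the protein's site, hiding real binding. Instead of seeking a fragment, quantify how much RNA stays intact against a lane with protein but no enzyme. Check that protection depends on dose and fails with BSA or nonbinding RNA. Save tailed RNA for mapping with Dis3. Findings on tails are sparse and inconsistent across labs, so give it one PNPase lane as well.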